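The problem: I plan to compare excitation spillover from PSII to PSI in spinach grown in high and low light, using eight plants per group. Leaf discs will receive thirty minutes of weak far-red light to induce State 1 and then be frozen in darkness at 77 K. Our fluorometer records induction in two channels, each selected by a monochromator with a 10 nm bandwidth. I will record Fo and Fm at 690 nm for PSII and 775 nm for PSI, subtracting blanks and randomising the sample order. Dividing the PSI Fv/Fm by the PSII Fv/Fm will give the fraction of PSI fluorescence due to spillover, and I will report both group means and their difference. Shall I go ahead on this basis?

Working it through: Your ratio works if PSI emission consists of a constant intrinsic part plus a part proportional to PSII emission. Dividing the two Fv/Fm values then gives the spillover fraction at Fm, provided each channel sees only its own photosystem.

Low-light and high-light leaves will reabsorb 690 nm light differently, but a constant attenuation cancels within Fv/Fm, so that is not a strong objection. Differences in state are addressed by your far-red treatment, and freezing prevents transitions during recording. Blanks and randomisation deal with background and drift.

That leaves the purity of the channels. The classical measurement uses the PSI band near 735 nm, which dominates at 77 K. From the known spectra, 775 nm lies far down that band, while PSII has a vibrational tail extending through the same region. Moving further from the PSII peak therefore need not give purer PSI, because PSI is fading too. Neither a narrow bandwidth nor a blank removes PSII light emitted at the selected wavelength.

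Would a modest overlap matter? Direct PSII emission rises with exactly the kinetics of spillover, so your formula counts all of it as transfer. For illustration, if true spillover were 0.20 and PSII supplied a tenth of the channel at Fm, you would obtain 0.28. Growth light changes antenna sizes and the balance of the photosystems, so this error need not cancel between groups. I am confident about the direction of the bias, but its size in your leaves is uncertain.

I would therefore settle the wavelength before running the comparison. On spare discs from both groups, keep one channel at 690 nm and measure the ratio with the other at about 735, 750, 760 and 775 nm. Pure PSI emission should give roughly the same answer throughout, whereas extra PSII light raises it. Run your sixteen plants in the region where the ratio is lowest and flat, keeping 775 nm only if it qualifies, and report the means as upper estimates of spillover at Fm.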